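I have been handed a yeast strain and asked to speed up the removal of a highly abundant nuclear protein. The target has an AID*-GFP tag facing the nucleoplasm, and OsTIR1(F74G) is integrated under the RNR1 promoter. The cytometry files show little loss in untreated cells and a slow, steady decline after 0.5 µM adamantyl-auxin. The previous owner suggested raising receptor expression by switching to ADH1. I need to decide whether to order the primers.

My first question is whether more receptor could backfire. It can when expression reaches the very high level given by TDH3, which may leave more target after auxin and degrade more beforehand. But this strain uses RNR1, a weak promoter, so I have no receptor excess to worry about. Weak expression is also a poor match for a highly abundant target. The suggestion is reasonable, and I will make the ADH1 version.

I will treat both strains with 0.5 µM adamantyl-auxin while they are growing and sample at 0, 15, 30, 60, 90 and 120 minutes. With F as their signal and B as untagged background, I will plot (F(t) − B)/(F(0) − B). A tagged strain without receptor gives me N, so I can also check basal loss as 1 − (F(0) − B)/(N − B).

The gain may be modest, and a protein this plentiful could still need two hours or more. If ADH1 leaves less at our assay time and basal loss is acceptable, I will adopt it.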